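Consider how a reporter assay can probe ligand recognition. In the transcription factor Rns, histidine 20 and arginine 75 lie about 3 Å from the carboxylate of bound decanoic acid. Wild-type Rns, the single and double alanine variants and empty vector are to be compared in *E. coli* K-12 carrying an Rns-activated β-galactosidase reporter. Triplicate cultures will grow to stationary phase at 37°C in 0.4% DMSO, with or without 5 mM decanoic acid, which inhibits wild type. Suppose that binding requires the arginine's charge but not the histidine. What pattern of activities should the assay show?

A misleading result would most plausibly be a variant that appears to ignore decanoic acid for some reason other than a lost contact. Misfolding is one candidate, since an inactive protein cannot be inhibited further. However, each variant is also measured without ligand, and a substantial folding defect would show as activity near the empty-vector level. Strong activation requires a working DNA-binding protein. A subtle rearrangement of the pocket could escape that check, which limits how far the data would prove a role for charge itself, but it would not alter the prediction when that role is assumed.

A second possibility is that 5 mM decanoic acid lowers reporter output through general stress on growth or membranes, which a nearly silent empty vector would reveal poorly. To hide the distinction between variants, that effect would have to account for most of the inhibition of wild type. Some reduction is plausible, but activity normalised to cell density should accommodate modest growth differences, and an active, resistant variant would itself show that the cells can still make the enzyme. Nothing given suggests that stress would dominate.

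The expected pattern is therefore high activity for wild type in DMSO and a marked fall with decanoic acid. H20A should behave similarly, because it retains the essential arginine, and lying 3 Å from the carboxylate does not make the histidine necessary. R75A should remain active with decanoic acid, at close to its own untreated level. The H20A/R75A double variant should resemble R75A, with no further resistance from removing the histidine. Empty vector should stay at background in both conditions. Since the substitutions may shift baseline activity, the informative comparison is the treated-to-untreated ratio for each protein, which should be low for wild type and H20A and near one for both variants lacking arginine 75.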